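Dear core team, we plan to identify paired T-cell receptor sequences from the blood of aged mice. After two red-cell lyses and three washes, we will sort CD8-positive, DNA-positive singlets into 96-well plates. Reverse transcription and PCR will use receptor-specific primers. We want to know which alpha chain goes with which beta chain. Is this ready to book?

Your pairing relies on one sorted event being one cell, and an instrument pools whatever it cannot tell apart. Yeast that fail to separate after division, for example, pass through a cytometer as one overly bright cell. In mouse blood, red cells probably accompany sorted leukocytes in a comparable way. Some 40% of wells can contain globin RNA after a cleanup like yours, which is why whole-transcriptome analyses should score it and include it as a covariate.

To create a false pair, however, the passenger would have to supply a rearranged receptor transcript. Red cells have none, and your primers won't spend reads on globin. They may well reach your plates, but they cannot change the pairings. Please book the sort as planned.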